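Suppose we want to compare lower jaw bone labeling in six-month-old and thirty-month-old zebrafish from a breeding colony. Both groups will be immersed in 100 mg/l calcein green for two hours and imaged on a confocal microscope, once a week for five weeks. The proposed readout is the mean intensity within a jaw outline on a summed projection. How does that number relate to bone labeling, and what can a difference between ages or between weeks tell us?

Start with the sources of light. The bath labels bone, but it also stains the caps of breeding tubercles, keratinized spikes arranged in discs and rows on the jaw skin. A summed projection adds these layers together, so the outline mean is

M = B + T + G,

where B comes from bone, T from tubercles and G from background. Subtracting background leaves S = B + T, which overestimates bone labeling by T. The size of that excess has not been established.

For two ages,

S(old) − S(young) = [B(old) − B(young)] + [T(old) − T(young)].

This equals the bone difference only if the groups have equal skin signal. For two sessions on one fish,

ΔS = ΔB + ΔT.

Baseline subtraction therefore removes T only if it is constant. In adults, however, individual discs or rows go dark from one day to the next and become stainable again after 7–14 days, probably because caps are shed and replaced. Unchanged bone can thus appear to lose and regain mineral. A prestaining image cannot supply the missing term, since it does not show which caps will take up the next bath.

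It follows that T must be shown to be negligible or kept out of the measurement.

1. Stain a few fish of each age, and image from below and sideways at the bone settings.
2. If superficial discs or rows glow, calculate S with and without them. If none glow, restain two weeks later, and omit masking if they are still negative.
3. If the difference matters, or you cannot check, first try separating the terms by depth. Collect stacks from the skin surface into bone at fixed settings.
4. Set the boundary in each stack using orthogonal views, and mask the epidermis before projecting.
5. Record spawning dates, since shedding is especially likely afterward.

Then take the mean of a bone region defined by landmarks, subtract background, and compare that value across ages and weeks.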